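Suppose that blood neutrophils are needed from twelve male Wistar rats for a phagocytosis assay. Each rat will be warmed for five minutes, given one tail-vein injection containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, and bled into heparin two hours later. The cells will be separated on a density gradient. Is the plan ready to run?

Notice that two active substances will reach the circulation at the same instant. Knowing that an animal tolerates each of two treatments does not establish that it tolerates both, because each now acts on a body that is also responding to the other.

Here one agent loosens the marrow's hold on neutrophils while the other drives them out. In mice, these doses given simultaneously can kill rapidly, even in wild-type animals. The cause is unknown and laboratories' results are mixed, so in rats this is a suspicion to check. If it holds, the plan could lose its donors before any blood is collected.

Replace the shared syringe with the schedule that mice have tolerated: AMD3100 first, then intravenous CXCL1 20 minutes later. Try it in a few rats, with humane endpoints agreed, and watch continuously after the second injection. At any distress, stop and reconsider dose, route and interval. Count neutrophils before dosing and at one, two and three hours after CXCL1. Mice give a roughly additive 10 to 14 times baseline, but set the rat harvest by the pilot counts.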